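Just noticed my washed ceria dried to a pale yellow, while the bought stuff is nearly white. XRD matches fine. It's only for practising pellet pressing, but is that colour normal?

Yes, pale yellow is normal for ceria, and with matching XRD you can go ahead and press it. Small crystallites and defects such as oxygen vacancies give it a little absorption in the blue. Commercial powder has usually been calcined hotter, so it often looks whiter.

Homemade powder can be harder to press, so for your first pellets:

1. Grind it well, adding a few drops of 2% PVA solution if it won't hold together, and let it dry.
2. Try about 1 g in a 13 mm die at 1 to 2 tonnes for a minute.
3. Release slowly, and lower the load if the pellet splits into layers.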